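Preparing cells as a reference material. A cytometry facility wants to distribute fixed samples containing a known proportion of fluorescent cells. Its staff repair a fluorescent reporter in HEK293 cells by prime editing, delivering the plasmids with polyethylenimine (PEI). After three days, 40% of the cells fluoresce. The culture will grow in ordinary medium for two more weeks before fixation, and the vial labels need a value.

The 40% was measured soon after PEI exposure, and will probably fall even if the repair is harmless. The likely, though unproven, cause is that heavily transfected cells die or stall. Losing one doubling would leave 25%. Measure every three days until stable, and label from the final harvest. To exclude a growth defect, follow a 1:1 mixture of sorted, recovered positives and negatives. For richer material, use a milder reagent or integrate a selectable editor driven by CAG rather than CMV, verifying its expression before faulting the guide.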